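Checks that can all fail for one reason are worth little more than a single check. That is what I take from this week's reading.

On protein blots, antibodies bought from different companies can converge on a strong band that is the wrong protein. They probably bind overlapping stretches and so share a cross-reaction. It takes a different sort of test, such as depleting the real protein, to identify the right band.

Likewise, mapping a regulator's DNA binding sites by antibody capture can miss those near the starts of genes, possibly because other machinery is in the way. A second map made on that principle tends to omit them too, and directly controlled genes get labelled indirect.

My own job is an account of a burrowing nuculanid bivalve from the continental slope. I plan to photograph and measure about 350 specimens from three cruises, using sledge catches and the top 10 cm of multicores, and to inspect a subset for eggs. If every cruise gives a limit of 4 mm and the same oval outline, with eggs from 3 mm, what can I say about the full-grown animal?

Three cruises look to me like three antibody suppliers: different labels on much the same test. And as with the DNA maps, I would be arguing from a repeated absence. Large animals that lived deeper, or were sparse or clumped, could elude every cruise, leaving me to describe an intermediate shape as final. Larger, differently shaped adults can go unseen like this in thyasirid clams, for reasons still untested. For my species it is only a possibility.

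I could conclude that it breeds at 3 mm, but neither eggs nor numbers would show that it stops at 4. I'll borrow catches from trawls that came up full of mud, inspect large shells filed as related species, and test matches by larval shell or DNA. I'll also plot height-to-length ratio against length to see whether shape is still changing. If no deep, large-volume material exists, I'll give observed maximum and ripe size separately, and state that larger individuals of another shape may have escaped the gear.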